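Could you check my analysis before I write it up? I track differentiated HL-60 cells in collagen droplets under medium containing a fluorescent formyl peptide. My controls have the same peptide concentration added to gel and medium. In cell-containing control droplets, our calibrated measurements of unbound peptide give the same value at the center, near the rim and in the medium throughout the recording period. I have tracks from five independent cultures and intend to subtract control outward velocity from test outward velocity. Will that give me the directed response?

Yes, go ahead. That calculation can understate chemotaxis when equal additions leave less free attractant in the gel than outside it, as might happen through adsorption to collagen. Your unbound peptide measurements show that the control really is uniform, with cells present and while you are filming. For each culture, compute outward velocity as the mean change in distance from the droplet center divided by the frame interval. Subtract control from test over the same time window, then give the mean difference and a confidence interval across cultures.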